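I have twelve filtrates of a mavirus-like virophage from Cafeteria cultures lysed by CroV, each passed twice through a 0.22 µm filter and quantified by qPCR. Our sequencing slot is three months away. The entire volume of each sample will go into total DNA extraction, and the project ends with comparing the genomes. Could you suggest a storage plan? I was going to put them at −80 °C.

Freezing becomes a concern when mavirus-like particles must infect again, because they reportedly lose that ability. That is when you would let the virophage integrate and bank cloned carrier cells. Your samples are all destined for DNA extraction, and sequencing does not require infectivity, so go ahead at −80 °C. Divide each filtrate between labelled, low-binding tubes, record its qPCR count, and freeze it promptly. Thaw the tubes once, extract all twelve samples by the same procedure, and check DNA yield and quality before preparing libraries.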